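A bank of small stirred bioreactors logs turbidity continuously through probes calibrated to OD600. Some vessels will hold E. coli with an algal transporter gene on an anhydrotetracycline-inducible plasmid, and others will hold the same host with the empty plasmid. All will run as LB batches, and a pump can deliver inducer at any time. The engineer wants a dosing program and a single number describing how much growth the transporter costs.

Begin with what the probes measure. While turbidity is proportional to biomass, the doublings after dosing are D = log2(final OD / OD at dosing). This holds even when growth is no longer exponential.

For two vessels filled from one culture, define ΔD = D(induced) − D(solvent). Let V be the doublings lost by inducing the empty plasmid, and P the further loss caused by the transporter. Then ΔD(empty) = −V, and ΔD(transporter) = −(V + P).

Dosing at inoculation seems attractive because it gives the longest record. However, V can then be substantial, even though plasmid-free cells are unaffected. The mechanism is unknown. The transporter's ΔD alone therefore overstates its cost.

Subtraction gives P = ΔD(empty) − ΔD(transporter), but this measures only the extra loss in cells that are already inhibited. The two effects need not be independent, and P may shrink into the replicate scatter. Arithmetic cannot restore it. The experiment must bring V close to zero, which later dosing can achieve. The program follows from that requirement.

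1. Grow at least three independent cultures per plasmid from OD600 0.05 without inducer, alongside an antibiotic-free, plasmid-free control.
2. At 0.5, divide each between two vessels. Pump inducer to 0.2 µg/mL into one and solvent into the other.
3. Log four hours, checking dense cultures against diluted samples.
4. Verify that the empty-plasmid traces superimpose. Otherwise, decrease or postpone the dose and verify transporter expression.
5. Compute P at a predetermined time, such as two hours. A reliably positive value means inhibition, provided microscopy shows no filamentation distorting the signal.

Waiting leaves fewer doublings, so arrest remains visible but subtle costs may not. The 0.5 threshold is also only lightly supported and may shift in reactors. To gain time, dose the empty plasmid at 0.1, 0.25 and 0.5, and adopt the earliest setting at which V is negligible.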